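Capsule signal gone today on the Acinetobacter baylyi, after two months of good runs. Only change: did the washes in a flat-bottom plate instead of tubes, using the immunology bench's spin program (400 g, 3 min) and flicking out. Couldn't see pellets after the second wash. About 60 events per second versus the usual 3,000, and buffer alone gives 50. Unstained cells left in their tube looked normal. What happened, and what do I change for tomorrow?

You almost certainly flicked the cells out with the washes. A spin of 400 g for 3 minutes pellets lymphocytes but leaves most bacteria in suspension, and a flat bottom gives any that do settle little to hold them in place. At 60 events per second against 50 for buffer, you were recording mostly background, so there's no reason to suspect the capsule or antibody. The normal unstained tube also clears the culture and cytometer.

For tomorrow, I'd go back to tubes and your usual spin. If you need a starting point, 5,000 g for 5 minutes is typical. Stain fresh cells, as there won't be enough left in today's plate to rescue.

If you need the throughput, use a V-bottom plate at 3,000 to 4,000 g for 10 minutes, provided both the plate and rotor are rated for it. If the rotor only reaches about 2,000 g, try 15 to 20 minutes. Wash with 200 µl and remove the supernatant with a multichannel pipette, keeping the tips against the wall and leaving 20 to 30 µl behind. Do this promptly and use a gentle brake, since encapsulated cells can form loose pellets. Add a third wash if the leftover volume raises your background.

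Before moving real samples to plates, stain one culture in both formats and resuspend in equal volumes. Put unstained cells through the plate washes too, so you can compare their event rate with an equally diluted unwashed aliquot. You want a rate near your usual 3,000 per second and a stained median matching the tube's.

Keep the supernatants during that trial. If recovery is still poor and the cells turn up there, spin longer or switch to a 0.2 µm low-binding filter plate. If they aren't there either, they're probably sticking to the plastic, so use polypropylene and include 0.5% BSA in filtered wash buffer. Once it works, save your own labelled centrifuge program.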